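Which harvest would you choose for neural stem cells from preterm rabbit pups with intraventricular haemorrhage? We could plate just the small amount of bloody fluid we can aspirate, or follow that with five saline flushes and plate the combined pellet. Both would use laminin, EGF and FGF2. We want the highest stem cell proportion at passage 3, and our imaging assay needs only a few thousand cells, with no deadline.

The natural worry is that a tiny aspirate won't provide enough cells, but an assay needing only a few thousand, whenever they are ready, gives you little reason to chase volume.

The real difference is that your second option adds rinses to the fluid that was sitting there. Rinsing feels like a way of releasing fresh cells. However, if the ones you want have already drifted loose and accumulated, they may come out mainly at the start, with each flush bringing a larger share of something else.

Preterm infants probably illustrate this, although the mechanism is untested and the evidence sparse. Their lavage fluid, despite running to litres, gives cultures with less than half the CD133-positive fraction obtained from the initial cerebrospinal fluid. I can only suspect the same of rabbits, but your five flushes could buy a bigger pellet at the expense of the very proportion you care about.

Take the first option. Aspirate gently before any saline enters, using an unprimed needle, and plate that undiluted fluid's pellet by itself in a small well. Change the medium after 24 to 48 hours. In the first few pups, go on to flush, but grow those washings in different wells. Compare each pair at passage 3 with stem cell markers validated in rabbit. If rabbits resemble infants, the aspirate should come out ahead, and you can drop the flushes altogether.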